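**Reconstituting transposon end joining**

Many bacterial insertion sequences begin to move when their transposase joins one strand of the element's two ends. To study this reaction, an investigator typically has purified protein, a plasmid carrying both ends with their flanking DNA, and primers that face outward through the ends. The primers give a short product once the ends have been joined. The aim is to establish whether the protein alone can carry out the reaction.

DNA topology should be chosen separately for each step of copy-out/paste-in transposition. An enzyme may integrate most readily into supercoiled DNA and yet form detectable Figure-eight intermediates only on linear DNA. Untreated plasmid can therefore give a false impression of inactivity.

The donor is first cleaved at one backbone position, outside the ends and their flanks. This must precede addition of the enzyme, because later cleavage cannot supply junctions that were never formed. Linear donor is the principal substrate, and an equal quantity of supercoiled donor provides the comparison. This test takes priority over varying metals or temperature.

Both forms are incubated with submicromolar protein over a time course, beside enzyme-free and linear single-end controls. Once stopped, the supercoiled reactions are also cleaved to reduce PCR bias. The expected product spans both primer-to-end distances plus a short flank-derived spacer, and it is confirmed by cloning and sequencing.

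The preference is documented only narrowly, and its mechanism is unknown. Quantitative PCR on supercoiled, relaxed circular and linear donors can establish its size for a given enzyme.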